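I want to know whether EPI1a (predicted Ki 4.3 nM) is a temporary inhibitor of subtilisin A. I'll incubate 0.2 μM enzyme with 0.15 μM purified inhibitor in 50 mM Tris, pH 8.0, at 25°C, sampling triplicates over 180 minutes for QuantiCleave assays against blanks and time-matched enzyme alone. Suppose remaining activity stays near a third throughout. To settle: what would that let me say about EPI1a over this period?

A temporary inhibitor binds its protease, is cleaved and eventually lets go in an inactive form, so enzyme activity climbs back with time. A surplus of inhibitor could hide this by replacing the molecules that were destroyed.

There is no such reserve here, since the enzyme is in excess. With 200 nM enzyme, 150 nM inhibitor and a Ki of 4.3 nM, tight binding gives about 140 nM complex and 60 nM free enzyme. That is about 30% activity, matching the supposed result. Losing just a fifth of the inhibitor would raise activity to roughly 43%, and losing half would raise it to about 65%, which triplicates should readily detect. The time-matched control accounts for subtilisin losing activity by itself.

A flat trace near a third would therefore mean that EPI1a keeps its inhibitory activity and does not behave as a temporary inhibitor of subtilisin A over 180 minutes at pH 8.0 and 25°C. Any inactivation in that period is too slow to use up an appreciable share of it.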